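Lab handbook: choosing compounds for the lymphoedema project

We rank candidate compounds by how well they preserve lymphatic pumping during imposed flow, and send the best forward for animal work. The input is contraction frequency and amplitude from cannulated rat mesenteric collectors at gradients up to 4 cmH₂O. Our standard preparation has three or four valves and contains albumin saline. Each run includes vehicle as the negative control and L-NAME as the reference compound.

Valve count matters here: such long segments rarely show flow inhibition, so inactive compounds could appear protective.

1. Switch to two-valve segments, because most respond without supplementation.
2. Where length is essential, include 1 mM luminal L-arginine, which usually brings out inhibition. Mark these responses as enhanced.
3. Run the 100 µM L-NAME reference in separate, arginine-free two-valve vessels, because the supplement competes with it and often cancels the block.
4. Confirm that flow slows vehicle-treated vessels before ranking anything, because these recommendations have limited support and rigs differ.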